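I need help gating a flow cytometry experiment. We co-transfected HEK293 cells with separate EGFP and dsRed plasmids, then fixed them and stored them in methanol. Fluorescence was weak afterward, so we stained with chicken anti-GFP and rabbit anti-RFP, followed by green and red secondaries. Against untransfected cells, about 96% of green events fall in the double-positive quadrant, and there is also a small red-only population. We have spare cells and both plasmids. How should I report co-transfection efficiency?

An event lands in the double-positive quadrant whenever a cell binds enough of both antibodies, whichever proteins they have bound. Some rabbit anti-RFP antibodies recognize EGFP too, so cells without any dsRed can land there. Untransfected cells cannot reveal this because they lack EGFP. Your red-only population shows only that dsRed does not generate green signal. The 96% therefore needs checking before you report it.

1. Transfect one culture with EGFP alone and another with dsRed alone. Fix, store, stain and acquire them exactly as before, including every antibody. The EGFP-only tube matters most.
2. Examine that tube's red signal from the dimmest to the brightest green cells. Set compensation with separate single-fluorophore controls, since using this fully stained tube could disguise antibody binding as spillover.
3. If the cells are red, repeat without the anti-RFP primary. Loss of signal implicates that antibody. Remaining signal points to secondary binding, spillover or autofluorescence.
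4. Replace a cross-reacting antibody and repeat both controls. Alternatively, run freshly co-transfected live cells using native fluorescence, accepting that dim cells may be missed.
5. Draw gates from the controls, confirm that EGFP-only cells score red-negative while dsRed-only cells remain detectable, and recount.

To gauge the bias in your existing run, let f be the fraction of green events scored red, and let c be that fraction in the EGFP-only control under the original gates. The true fraction is p = (f − c)/(1 − c), assuming comparable EGFP levels and complete dsRed detection. If c is near one, the estimate is unstable and you must restain.

The evidence for this cross-reaction is limited and qualitative, and many anti-RFP antibodies are specific. If your EGFP-only cells stay red-negative throughout their brightness range under the original gates, report the 96% as the share of green cells that also express dsRed.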